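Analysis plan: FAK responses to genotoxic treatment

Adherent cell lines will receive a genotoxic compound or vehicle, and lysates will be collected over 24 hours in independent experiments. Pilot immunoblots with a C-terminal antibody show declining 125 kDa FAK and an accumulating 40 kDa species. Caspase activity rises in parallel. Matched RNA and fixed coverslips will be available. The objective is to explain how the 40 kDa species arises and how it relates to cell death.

The customary analysis reports the ratio of small to full-length band as percent cleavage, which assumes that one becomes the other. DNA damage can instead induce FRNK, a protein made from an internal promoter and identical to FAK's C-terminal region, while FAK is independently lost. We will therefore quantify each band separately against total protein.

**Preparation.** We will map antibody epitopes against both products and select each line's sampling time from its time course. FRNK induction is not universal, so lines will be assessed individually.

**Primary test.** We will treat cells carrying an upstream FAK disruption, after verifying that full-length protein is absent and the FRNK transcription unit is intact. Appearance of the band will establish that it can form without FAK. Cleavage-site mutagenesis will await this result, because endogenous FRNK would appear alongside every mutant.

**Supporting tests.** We will apply QVD-OPh and confirm caspase inhibition, under which FRNK should persist. Separate cultures will receive actinomycin D (0.2 µg/mL) or cycloheximide (5 µg/mL) with the compound. Both should suppress FRNK, but their effects on apoptosis prevent a conclusion from this test alone.

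**Identification.** RT-PCR will target FRNK's noncoding first exon, a FAK-only region and a shared region. Induced FRNK predicts a rise, no change and a rise, respectively. Deleting the FRNK-specific noncoding region should eliminate the band while preserving FAK expression.

**FAK loss.** We will check whether FAK still declines without FRNK, and examine E64d protection and LAMP2 colocalization. These can only suggest lysosomal degradation, particularly as E64d also inhibits calpains. Imaging will combine C-terminal, kinase-region and paxillin antibodies to reveal any replacement at adhesions.

**Reporting.** Blots alone will support "a 40 kDa C-terminal immunoreactive band," with FAK loss and caspase activation described as concurrent. We will proceed to caspase-site mapping only where the band requires both FAK and caspase activity.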